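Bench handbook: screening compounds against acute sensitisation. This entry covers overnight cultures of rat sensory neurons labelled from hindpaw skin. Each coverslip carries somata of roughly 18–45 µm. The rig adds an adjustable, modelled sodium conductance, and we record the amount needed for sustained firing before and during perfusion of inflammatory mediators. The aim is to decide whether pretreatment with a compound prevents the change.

1. Select somata above 30 µm that spike transiently and convert with added conductance. This matters most, because their requirement falls by half or more, whereas small putative nociceptors start near their tipping point and shift little. Targets confined to small cells need more recordings or another readout.
2. Keep temperature and kinetics constant, and restore −65 mV in every condition, because mediators depolarise cells.
3. Find rheobase within 50 pA using two-second steps. Increase conductance, rechecking rheobase, until it evokes more than three spikes, since two or three can occur inconsistently. Divide this conductance by capacitance to get g*.
4. Repeat during mediators at the current rheobase, because a fixed stimulus measures something different. Record zero if no added conductance is needed, and retain the cell.
5. Compare Δ = g*(before) − g*(during) between treatments, accounting for baseline. Log ratios fail at zero.
6. Pilot the vehicle shift and mediator-free drift, as supporting data are sparse. For 80% power at the 5% level, allow 16 × (SD/(fΔ))² cells per group, where f is the fraction blocked.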